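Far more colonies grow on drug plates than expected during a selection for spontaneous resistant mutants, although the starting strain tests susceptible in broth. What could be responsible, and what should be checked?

Most often the plates are less selective than intended, because the drug has degraded, was added to hot agar, or is overwhelmed by a dense inoculum. Restreak about 20 colonies and the parent on fresh drug plates. If the colonies fail to grow, measure the MIC on that agar, select at four to eight times that value, and plate fewer cells.

If they do grow, confirm their identity, then repeat with several independent cultures started from small inocula. One unusually high count suggests an early mutant jackpot. Uniformly high counts suggest an easy loss-of-function route, heteroresistance or a mutator strain, all of which broth testing can miss.

Resistance that fades after drug-free passage favors heteroresistance, while excess mutants on an unrelated drug indicate a mutator. Sequence a few stable isolates alongside the parent.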